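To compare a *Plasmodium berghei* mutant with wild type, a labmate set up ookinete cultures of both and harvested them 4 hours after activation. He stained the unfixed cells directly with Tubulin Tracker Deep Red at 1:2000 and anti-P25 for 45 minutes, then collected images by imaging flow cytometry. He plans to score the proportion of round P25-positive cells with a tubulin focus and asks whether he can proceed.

He should go ahead and score the samples as stained. Direct labeling becomes misleading with intact ookinetes at around 24 hours, when an apparent entry barrier leaves them dark even though they have built a microtubule array. Those cells need 2 minutes in 250 µg/mL lysophosphatidylcholine and a wash before staining, and even then only some label. His cells were collected at 4 hours, when females and zygotes admit the dye and show a discrete focus, so there is no reason to permeabilize them.

He should select cells by P25, then by circularity and aspect ratio, without using the tubulin channel. He can then apply one definition of a focus to both lines and compare the proportions. The population should be described as females and zygotes, since P25 and a round outline do not establish fertilization.

Experience with this probe varies among laboratories, so he should confirm that the expected foci are visible in his wild-type images. As usual, an apparent mutant defect deserves follow-up by fixed-cell immunofluorescence.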